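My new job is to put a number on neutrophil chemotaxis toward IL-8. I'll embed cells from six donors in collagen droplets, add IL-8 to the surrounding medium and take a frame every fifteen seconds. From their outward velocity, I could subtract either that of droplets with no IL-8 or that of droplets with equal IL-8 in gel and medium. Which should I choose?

The second looks better matched, but it achieves the match by doing something substantial to the control. If that pushes the readout the same way as the test, I lose part of the effect. Fly researchers face this with inactive tetanus toxin, their control for silencing neurons. It can itself weaken behaviour, possibly through toxicity, and so hide part of the total deficit.

Here the corresponding hazard is that equal added IL-8 needn't mean equal free IL-8. Collagen may adsorb it, although that is untested, and cells can creep outward in such droplets. A drift of, say, 0.5 µm/min would erase half of a 1 µm/min response.

I'll therefore subtract the IL-8-free value, after checking that it's near zero, and calculate a confidence interval across donors. Because unstimulated cells barely move, I also want droplets with IL-8 in the gel only, where active cells should head inward. I'll keep the equal-IL-8 droplets to measure the gain in speed over unstimulated cells, without treating their drift as zero chemotaxis.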